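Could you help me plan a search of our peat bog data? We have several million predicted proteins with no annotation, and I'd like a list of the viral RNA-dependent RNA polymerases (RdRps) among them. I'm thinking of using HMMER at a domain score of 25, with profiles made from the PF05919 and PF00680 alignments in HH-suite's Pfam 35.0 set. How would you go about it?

Taken at face value, that search can give you about tenfold too many candidates, because its hits are predominantly reverse transcriptase (RT)-like. RT-like sequences in both alignments are the likely culprit.

Make a tree of each alignment. Find the RdRp branch from named RdRps, and the RT branch from maturases and group II intron proteins. Build a profile per branch and score all your hits against both. Others have worked this way, though without tallying the genuine RdRps lost. Put a protein on your candidate list only when its RdRp score wins.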